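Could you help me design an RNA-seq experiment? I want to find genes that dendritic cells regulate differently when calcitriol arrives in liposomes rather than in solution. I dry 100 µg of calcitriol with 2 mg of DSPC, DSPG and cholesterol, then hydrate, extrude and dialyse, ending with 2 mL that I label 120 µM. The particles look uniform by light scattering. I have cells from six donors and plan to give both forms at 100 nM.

Your gene list depends on equal doses, and yours probably differ about fiftyfold. DSPC liposomes containing cholesterol keep only around 2% of their calcitriol through extrusion and dialysis, however uniform they look. You would be comparing roughly 2 nM with 100 nM and attributing the difference to delivery.

1. Remake the liposomes with unsaturated DOPC in place of DSPC. Expect about 60% retention, or roughly 70 µM. Changing to a cationic lipid would not help.
2. Measure calcitriol and lipid by reversed-phase HPLC before extrusion and after dialysis, correcting for volume changes. These retention estimates rest on limited evidence, so every batch needs its own assay.
3. Dilute to 100 nM from the measured concentration.
4. Split each donor's cells among liposomal calcitriol, free calcitriol, solvent alone and empty liposomes at the same lipid dose.
5. Include donor in the expression model, and test whether the effect of loaded versus empty liposomes differs from that of free drug versus solvent.

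Wait for the HPLC results before treating any cells for sequencing.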